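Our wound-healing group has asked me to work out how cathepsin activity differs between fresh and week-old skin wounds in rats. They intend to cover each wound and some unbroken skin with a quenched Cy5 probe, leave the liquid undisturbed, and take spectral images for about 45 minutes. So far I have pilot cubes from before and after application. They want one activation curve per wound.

A wound is a shallow cup, so I expect liquid to collect there. Since quenched probe still emits, a one-dye analysis could make a deeper wound look more active. Subtracting the opening frame would miss anything that flows in later.

What I need most is a separate spectrum for unreacted probe. I will read it from unbroken skin just after dosing and compare it with a tube of probe. For reacted probe, I will use the most active wound at its peak. Each reference needs its site's own autofluorescence subtracted, with camera settings unchanged.

Then I can solve signal = a·reacted + u·unreacted + b·tissue + s·stage, allowing no negative weights and taking both backgrounds from the pre-dose cube. My curve is summed a, minus its pre-dose value, divided by treated area and by volume if that varies.

I do not know that the spectral shift carries over to wounds. I want normalized shapes that differ beyond replicate noise, little activation on unbroken skin, and suppression by an inhibitor. If the shapes overlap completely or the weights swing against each other, I will settle for one dye spectrum, baseline subtraction and the inhibitor control.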